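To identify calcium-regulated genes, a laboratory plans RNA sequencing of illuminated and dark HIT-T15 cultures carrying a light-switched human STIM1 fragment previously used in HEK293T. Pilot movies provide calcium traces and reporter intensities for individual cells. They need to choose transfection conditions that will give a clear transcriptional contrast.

Most people would maximize expression. However, bulk RNA pools the cells' transcription, which depends on their calcium responses, which depend on native Orai. In this line, unlike HEK293T, abundant actuator can give weak responses, so maximizing expression could shrink the contrast. The steepness is uncertain, so plot each positive cell's fractional rise over its dark baseline, near 100 seconds, against reporter intensity. Choose the dose that puts most cells in the responsive range. Alternatively, co-express human Orai1 to make responses largely independent of expression, and verify recovery in bright cells before sequencing.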